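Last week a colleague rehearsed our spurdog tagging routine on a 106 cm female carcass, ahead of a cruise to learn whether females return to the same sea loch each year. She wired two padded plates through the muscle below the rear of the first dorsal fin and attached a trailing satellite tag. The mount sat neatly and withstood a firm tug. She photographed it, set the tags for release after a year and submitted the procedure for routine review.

The workmanship is sound, but the plates should move forward before any live shark is tagged. A tug tests immediate strength, whereas this site fails slowly. Its muscle is thin, and wires under continual load can migrate until the assembly detaches, often after six or seven months. That would be too soon to show an annual return.

She should repeat the rehearsal with the front holes over the base of the first dorsal spine. The leading hollow needle must cross the cartilage just where the spine starts, which feels firmer than muscle. The other runs parallel through muscle, one hole spacing aft. She can then draw the wires through, secure the plates and adjust the loop to clear the fin without inviting tangles.

Since no exact depth is known, she should dissect this carcass to verify that the front wire lies in cartilage and misses both the hard spine and the vertebral column.

Evidence for this placement remains slim. The procedure should therefore include recording the cause of each early ending and examining recaptures for wire migration.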